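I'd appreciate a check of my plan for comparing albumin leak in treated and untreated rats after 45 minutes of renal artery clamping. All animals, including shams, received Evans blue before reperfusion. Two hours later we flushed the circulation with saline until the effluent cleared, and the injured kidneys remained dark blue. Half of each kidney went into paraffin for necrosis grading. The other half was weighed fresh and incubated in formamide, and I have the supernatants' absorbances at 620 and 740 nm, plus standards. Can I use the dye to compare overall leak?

Yes, you can. Evans blue becomes misleading when you look for leaked dye by brightfield in thin paraffin sections, where it can be invisible despite a dark blue organ. That job calls for albumin immunostaining. Your readings come from dye extracted out of fresh tissue, so that problem does not arise and the standard calculation applies.

Correct samples and standards for background in the same way. A common correction for heme pigments is corrected A620 = A620 − (1.426 × A740 + 0.030). Read concentrations from standards prepared in formamide, diluting and rereading any extract above their range.

Then calculate micrograms of dye per gram as concentration in µg/mL × extract volume in mL × dilution factor / tissue weight in grams. Compare treated, untreated and sham groups using one value per rat.

As with any extraction assay, swelling increases wet weight and blood left after flushing contributes some dye, so report kidney weights and your flushing procedure. Grade necrosis on the paraffin halves as planned.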